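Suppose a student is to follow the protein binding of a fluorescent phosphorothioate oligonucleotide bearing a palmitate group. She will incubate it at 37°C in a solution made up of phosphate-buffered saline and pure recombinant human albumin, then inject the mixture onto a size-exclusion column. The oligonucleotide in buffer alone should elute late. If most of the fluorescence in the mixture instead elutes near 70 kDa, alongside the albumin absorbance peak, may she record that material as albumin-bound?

She may. Such an assignment is unsafe in plasma, where other carriers can give a peak of the same size. Indeed, a palmitate-conjugated phosphorothioate can remain mainly at 60–80 kDa in plasma from mice that make no albumin at all. In this mixture, however, albumin is the only protein, so no other protein can account for the shift away from free oligonucleotide. Depletion and add-back experiments would add nothing. The student should integrate the two fluorescence peaks and report the earlier one as the recovered albumin complex.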